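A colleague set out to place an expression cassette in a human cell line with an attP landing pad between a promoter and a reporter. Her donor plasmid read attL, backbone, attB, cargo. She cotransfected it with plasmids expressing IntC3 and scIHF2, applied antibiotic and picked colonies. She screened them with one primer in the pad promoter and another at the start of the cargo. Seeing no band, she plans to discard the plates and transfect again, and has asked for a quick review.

She should keep the plates, because her PCR cannot detect the most likely product. It assumes that attP joined its natural partner, attB. When a donor also carries attL, IntC3 preferentially joins attP to attL and inserts the whole plasmid without first removing the backbone. Her primers would then lie a full backbone apart, too far for a short PCR.

First, she should redraw the locus by opening the donor at attL and reading around the circle. The exchange is POP′ × BOP′ → POP′ + BOP′, so no attR forms:

flank – pad promoter – attP – backbone – unused attB – cargo – attL – pad reporter – flank.

Second, she should draw the competing products and test the same DNA for all three routes:

- Entry through attL gives promoter–backbone and cargo end–reporter bands.
- Entry of the whole plasmid through attB gives promoter–cargo and backbone–reporter bands.
- Entry of a backbone-free circle gives promoter–cargo and cargo end–reporter bands.

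Third, she should check her selection. A promoterless resistance gene behind attB would be separated from the pad promoter by the backbone, so any repeat may benefit from an independently driven marker. Neither survival nor a change in fluorescence identifies the route, and most colonies passing both tests may still fail confirmation.

Fourth, she should subclone the positives, sequence both junctions and confirm the internal order by PCR. A Southern fragment reaching into the genomic flank will check copy number.

If she needs entry through attB, she should delete attL from the donor. If she needs the backbone gone, she must plan and verify a separate excision, for example with Cre.

The preference is unexplained and rests on limited evidence from one locus in one cell line. The parallel screen will show whether it holds in her cells.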